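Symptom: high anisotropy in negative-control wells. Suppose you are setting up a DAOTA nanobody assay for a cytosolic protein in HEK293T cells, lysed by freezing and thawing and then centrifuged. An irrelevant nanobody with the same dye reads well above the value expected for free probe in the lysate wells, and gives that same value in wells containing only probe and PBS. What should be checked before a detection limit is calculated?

The PBS wells read just as high as the lysate wells. They contain no cell material, so start with the instrument, plate and probe.

Spun HEK293T freeze-thaw lysate can add background of its own with DAOTA nanobodies, and a warm nuclease incubation before the spin lowers it. That problem shows itself as a control probe reading higher in lysate than in buffer. Here there is no such gap, and treating the lysate cannot change a PBS well.

Work through the usual checks:

1. Confirm that the filters and polarizers suit the dye and that neither detection channel is saturated.
2. Verify the G factor with a reference fluorophore of known anisotropy.
3. Read wells without probe, and subtract their parallel and perpendicular intensities before calculating anisotropy.
4. Try a black, low-binding plate, since adsorbed probe tumbles less freely.
5. Spin the probe stock to remove aggregates, or compare a fresh aliquot.

Correct whichever fault you find, then reread the controls and calculate the limit once the PBS value is back where it belongs.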